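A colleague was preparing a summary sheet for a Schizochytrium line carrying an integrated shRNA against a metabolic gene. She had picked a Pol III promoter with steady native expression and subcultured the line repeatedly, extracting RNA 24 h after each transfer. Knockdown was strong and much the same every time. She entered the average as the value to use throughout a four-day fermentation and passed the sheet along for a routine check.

The entry needs changing, because every sample came from a one-day-old culture. Agreement across passages shows that the trait is inherited, but it cannot show what happens on day four. In this host, silencing tends to fade within a run, and steady native expression from the promoter does not prevent that. The absence of an RNA-dependent RNA polymerase (RdRP) to amplify the signal is a plausible, unproven cause.

She should first confirm that nobody has introduced an RdRP into the line. If it has none, she should label her average as a 24 h measurement and add a 96 h estimate about 20 percentage points lower. Dividing the average by 1.2 gives a milder alternative. Both adjustments borrow from the roughly 20% that an added RdRP restores late in culture, so neither is a fitted decay rate. The sheet should advise users to try losses from 5 to 35 points.

To replace the estimate with data, she can sample three independent transformants at 24, 60 and 96 h. Knockdown is one minus the ratio of their normalised target mRNA to that of the equally old parent.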